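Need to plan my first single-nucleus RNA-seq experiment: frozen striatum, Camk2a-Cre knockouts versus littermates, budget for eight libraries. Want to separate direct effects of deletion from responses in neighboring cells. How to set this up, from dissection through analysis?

I'd run four knockouts and four sex-matched floxed littermates, one mouse per library, aiming for 8,000 to 10,000 nuclei each on 10x 3' chemistry. Choose the earliest age with clear protein loss, to limit secondary changes.

The catch is that 3' reads rarely reveal whether an individual nucleus lost a floxed exon. Map deletion by cell type first, using an antibody or exon-specific BaseScope. Expect it in spiny projection neurons, but don't assume interneurons are untouched neighbors, because the BAC Camk2a-iCre line also recombines in most striatal cholinergic interneurons. Other lines may differ, so co-label for ChAT in both genotypes and treat these cells as targeted until you've checked. Other interneuron classes need their own check.

- Dissect dorsal striatum from chilled 1 mm slices at the same time of day, avoiding cortex, and snap freeze. Fix the other hemisphere for validation.
- Practice on spare tissue. Dounce in cold lysis buffer with about 0.1% NP-40, wash in PBS with 1% BSA, and keep 0.2 to 1 U per microliter RNase inhibitor throughout.
- Filter and sort on DAPI to remove myelin, or use an iodixanol gradient if sorting is slow. Balance genotypes within each prep day.
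- Sequence all libraries together at 30,000 to 50,000 read pairs per nucleus, and count intronic reads.
- Remove ambient RNA with CellBender and doublets with scDblFinder, since neuronal contamination can mimic a glial response.
- Sum counts per mouse and cell type, then test with edgeR or DESeq2, including prep day. Your sample size is four per group, however many nuclei you recover.
- Analyze cholinergic nuclei (Chat, Slc5a7) separately from other interneurons. You may get only a few dozen per mouse, so confirm their changes in sections.

Changes in cell types that keep the gene, such as glia, are indirect. Changes in spiny neurons, and in cholinergic cells if they lose expression, are only candidates for direct effects, because their cortical inputs also lose the gene. Genotype for germline deletion beforehand, as it would undermine this comparison.

To establish which hits are cell autonomous, inject dilute AAV-Cre into floxed striatum and compare transduced cells with their neighbors by RNAscope. If that distinction is the whole project, spend the libraries there instead, sorting tagged and untagged nuclei from three floxed mice and one injected wild-type control.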